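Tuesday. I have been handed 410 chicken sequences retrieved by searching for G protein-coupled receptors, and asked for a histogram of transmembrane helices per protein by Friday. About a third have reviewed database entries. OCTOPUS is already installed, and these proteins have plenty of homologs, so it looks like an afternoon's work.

What would I believe if the histogram had a large bar at six? I couldn't tell biology from one software weakness repeated across close relatives. A general benchmark strips out that redundancy. A tool that is usually right four times in five might manage only half here, however deep its profiles or famous the fold.

So my main job is a local test. I'll pick well-characterized members of each big subfamily, remove signal peptides, force those new N-termini to be non-cytosolic, and score OCTOPUS, TMHMM, HMMTOP and Philius. I can't borrow somebody's GPCR ranking, because groups get conflicting results. OCTOPUS may prove fine, but I have to check.

For a descriptive plot, curated counts will do where they exist, though I'll note that many are predictions. They should also reveal nonreceptors caught by the search.

For the remainder, I'll constrain a topology hidden Markov model with residue-level votes, weighting each tool by its per-protein accuracy on a 0 to 1 scale and experimental topology from close homologs by about 20. Then I'll read through disputed calls and anything that isn't seven.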